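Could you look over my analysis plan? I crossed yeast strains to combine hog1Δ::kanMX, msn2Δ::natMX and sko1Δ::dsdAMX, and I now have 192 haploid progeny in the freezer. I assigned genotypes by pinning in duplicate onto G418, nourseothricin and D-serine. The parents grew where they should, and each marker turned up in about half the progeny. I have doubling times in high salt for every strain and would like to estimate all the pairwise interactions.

The usual approach is to feed all three sets of plate calls into the model, but D-serine calls can be wrong far more often than antibiotic calls. Your checks could miss this: duplicates repeat systematic mistakes, parents cover only two backgrounds, and opposite errors cancel in a ratio. Randomly miscalling a tenth of the strains would shrink your SKO1 interactions by about a fifth.

I would do the following before fitting.

1. Type SKO1 by colony PCR in all 192 frozen stocks. Combine a flanking primer, a cassette primer and a native-gene primer so that the alleles give different product sizes. Include both parents and a no-template control.
2. Repeat blank reactions. Restreak strains giving both bands and check their ploidy.
3. Spot-check HOG1 and MSN2 in about 30 strains across genotypes, typing everyone at any locus with confirmed errors.
4. Retest disagreements from single colonies, then fit the final calls, leaving unresolved ones missing.

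Evidence on how often this marker misleads is thin, so count the disagreements to learn your own rate.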